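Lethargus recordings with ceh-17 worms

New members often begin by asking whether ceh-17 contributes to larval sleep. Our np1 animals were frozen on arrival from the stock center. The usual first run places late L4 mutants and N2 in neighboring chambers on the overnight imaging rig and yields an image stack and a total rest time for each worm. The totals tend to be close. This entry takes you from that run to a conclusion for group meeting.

1. Genotype fln-2 before interpreting the totals. Use allele-specific PCR or sequencing on mutants, controls and mating males. The ceh-17 stock carries the X-linked nonsense allele fln-2(ot611), and its background hides a quiescence deficit. Other stocks, including a ceh-14(ch3) strain, carry ot611 too.

2. Backcross to verified wild type. Confirm that the final line is homozygous for np1 and free of ot611. This step matters most, because extra recordings cannot average away a suppressor that every animal shares.

3. Image wild type, the original stock and the outcrossed line together. Match stage, food and temperature so that differences reflect genetics. Expect the outcrossed line to sleep in shorter bouts and move in longer ones, with lethargus length unchanged.

4. Take a frame every two seconds and subtract consecutive images. Call changes below 1% of body size quiescent. Quiescent runs over six seconds are sleep bouts, and everything else is motion. Check the thresholds on paralyzed worms and awake larvae, because noise can mimic movement and confinement can induce sleep.

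5. Divide quiescent frames by all frames in each ten-minute window. Add lethargus length, bout durations and transition counts, since different patterns can give equal totals. Inspect activity outside lethargus to catch general locomotor defects.

6. Plot each sleep bout's duration against that of the motion bout before it. Test the interaction of genotype and motion duration in a mixed model, because bouts from one animal are not independent. Wild type sleeps longer after longer activity. Both mutant lines are impaired here, so try this on your first run as well.

7. Limit your claim. Before outcrossing, say only that this strain had similar total quiescence. A deficit appearing afterward implies a modifier, but blaming fln-2 requires restoring ot611 alone, since crossing removes other variants too. Support the role of ceh-17 with rescue or a second allele. Use cell-specific manipulation to implicate ALA, because SIA neurons also express the gene. Do not assume the same masking in other mutants or in stress-induced sleep.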